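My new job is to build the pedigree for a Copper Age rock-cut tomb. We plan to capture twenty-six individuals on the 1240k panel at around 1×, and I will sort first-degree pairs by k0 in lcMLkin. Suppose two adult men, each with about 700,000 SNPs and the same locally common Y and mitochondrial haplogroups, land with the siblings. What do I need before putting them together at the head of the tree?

Nothing in their ages or haplogroups excludes father and son, so I would be hanging a generation on k0 alone. At this depth lcMLkin can misfile the odd parent-child pair as siblings while getting the rest right, and 700,000 SNPs is no guarantee. If miscalled genotypes are what does it, they would be making shared stretches look unshared.

I need to see the sharing laid out along the chromosomes. I'll put everyone with 500,000 SNPs or more through GLIMPSE one at a time, run ancIBD on all pairs, and plot segment count against total length for segments above 12 cM. Around 22 long segments spanning almost everything would suggest father and son. More fragments covering some three quarters would suggest brothers.

Should that leave me hesitant, I'll compare their BREADR mismatch profile in 1 Mb windows with reliable pairs of each kind at matching coverage. Brothers should fluctuate more.

If both checks say father and son, I'll try that arrangement against their other relatives first. The men get fixed generations only when those links fit. Otherwise I'll record them simply as first-degree relatives.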